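A cell biologist would naturally assume that a fat-derived cell displaying O4, a marker of myelin-forming cells, has been reprogrammed. Yet the factor Sox10 can induce O4 without completing the conversion, so partly changed cells join the successes.

A worm geneticist similarly trusts the rab-3 promoter to restrict gene silencing to neurons. With age it can become active in the intestine, and a gut effect on lifespan may be called neuronal. Whenever a label reaches extra cells, their behaviour is credited to the intended ones.

**Exercise**

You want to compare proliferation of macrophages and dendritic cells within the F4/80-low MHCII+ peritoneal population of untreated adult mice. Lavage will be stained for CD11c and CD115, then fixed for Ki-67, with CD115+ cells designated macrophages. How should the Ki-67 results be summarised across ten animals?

**Solution**

CD115 overreaches as O4 and the promoter do, taking in apparent dendritic cells. If these cycle more than macrophages, macrophage proliferation will be overstated, and if less, understated. Averaging animals preserves that bias.

Assign cells correctly first. The CD115+ CD11c+ gate holds both lineages, and CD64 and CD206 won't disentangle them. Add RELMα to the intracellular stain, thresholded on a fluorescence-minus-one control in the same buffers. Combine RELMα+ double positives with CD115+ CD11c− cells as macrophages, and RELMα− double positives with CD115− CD11c+ cells as dendritic cells. Then calculate two Ki-67+ percentages per mouse and compare them as ten pairs.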